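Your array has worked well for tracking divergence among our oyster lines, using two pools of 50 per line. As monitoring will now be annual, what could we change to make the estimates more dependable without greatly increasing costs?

I'd put any extra money into independently rebuilt pools, since unequal DNA contributions create errors that rerunning the same mixture cannot reveal.

- Quantify each oyster's DNA fluorometrically, mix equal amounts and make each pool twice.
- Keep two pools of 50 different oysters, sampled across families at the same age each year.
- Run frozen aliquots of two baseline pools annually, and randomise lines across plates, to separate batch effects from real change.
- Genotype 20 to 30 individuals once to calibrate allele signals and flag null alleles, which are common in oysters.
- Keep the SNP set fixed, and subtract sampling and technical variance from divergence estimates.
- Even calibrated pools that agree can overstate Fst. If absolute values matter, genotype one pool's oysters individually once and compare Fst against another line both ways.

If rebuilt pools agree closely in the first year, spend those arrays on a third pool of new animals instead. Archive individual tissue for checking surprises.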